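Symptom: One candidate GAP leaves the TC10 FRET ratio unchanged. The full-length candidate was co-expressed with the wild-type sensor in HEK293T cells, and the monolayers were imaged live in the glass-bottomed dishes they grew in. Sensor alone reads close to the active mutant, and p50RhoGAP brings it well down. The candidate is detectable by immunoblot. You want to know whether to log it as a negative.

Likely explanation: The construct has no detectable effect on TC10 under these conditions.

A flat result is suspect when cells have been trypsinized before reading, since that can push the TC10 sensor to baseline before any GAP effect is measured. Your cells were imaged where they grew, so that cause is absent. The high starting ratio and the response to p50RhoGAP agree that a decrease would have been visible.

Action: Keep the preparation and finish the ordinary analysis.

1. Subtract background from both channels and divide acceptor by donor intensity.
2. Average the ratios within each transfection, then compare the candidate with sensor alone across at least three independent transfections.
3. If there is still no consistent decrease, log the construct as negative, with its controls and expression blot.
4. If the candidate remains of interest, test its isolated catalytic domain, which may behave differently from the whole protein.

Limit the conclusion to this construct in this cell line. The assay itself needs no repair.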